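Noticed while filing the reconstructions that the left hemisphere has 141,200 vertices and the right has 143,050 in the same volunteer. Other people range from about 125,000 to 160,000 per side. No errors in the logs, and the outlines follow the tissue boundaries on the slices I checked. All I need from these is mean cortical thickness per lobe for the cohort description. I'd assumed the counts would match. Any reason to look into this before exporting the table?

No, go ahead and export. Each hemisphere's mesh is built separately from its own white matter boundary, so the vertex count follows its surface area. Your volunteer's difference of about 1.3% is ordinary, as is a range of 125,000 to 160,000 across people. You'd only expect matching counts after resampling to a common template such as fsaverage.

Mean lobar thickness is calculated on each person's own surface and needs no such matching, and you've already made the useful checks by looking at the logs and outlines. If you're combining parcels into lobes yourself, weight each parcel's mean by its surface area, so that small parcels don't count as much as large ones.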